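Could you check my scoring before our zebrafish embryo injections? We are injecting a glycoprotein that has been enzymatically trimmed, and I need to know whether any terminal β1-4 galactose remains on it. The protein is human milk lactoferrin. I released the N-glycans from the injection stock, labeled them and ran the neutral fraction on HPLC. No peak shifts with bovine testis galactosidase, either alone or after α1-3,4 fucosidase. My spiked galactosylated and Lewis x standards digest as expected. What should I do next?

Peaks stay put when the enzymes find nothing they can remove. That can mislead with glycans made by zebrafish eggs, where a galactose linked β1-4 to another galactose resists the bovine enzyme and protects the nearby fucose too. Your glycans, however, come from human lactoferrin, which does not carry that cap, and you sampled them before injection. The fucosidase step covers ordinary Lewis x, and your standards represent the relevant antennae. Score terminal β1-4 galactose as absent from this fraction, within your detection limit, and proceed without extra structural work.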